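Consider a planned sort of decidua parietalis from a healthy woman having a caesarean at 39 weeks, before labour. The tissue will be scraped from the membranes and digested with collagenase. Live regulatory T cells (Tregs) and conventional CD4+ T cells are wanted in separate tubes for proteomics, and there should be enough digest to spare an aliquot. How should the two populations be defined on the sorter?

Each event in a live sort is a set of surface staining intensities. FOXP3 and Helios, the transcription factors that identify Tregs, can be stained only after fixation. A sorting gate is therefore a proxy, which works as far as surface markers track lineage in that sample.

In blood, CD25-high CD127-low is a good proxy. In collagenase-digested human term decidua, some Tregs express CD127, and any above the threshold are thrown away.

To see why this escapes notice, divide the relevant CD4+ cells into three groups. Let A be the FOXP3/Helios double-positive cells inside a gate, B the other cells inside it, and C the double-positive cells outside it. Then:

Purity = A / (A + B)

Recovery = A / (A + C)

The collection tube holds only A and B. No test on that tube can reveal C, so recovery has to be measured in unsorted material.

To keep CD127-positive Tregs, we need another partner for CD25. In decidua, conventional CD4+ cells express CD26 while Tregs have little, which makes CD25-high CD26-low a workable gate. Expect its purity to be around four-fifths. That figure says nothing about C, and it isn't established that this gate performs better than the CD127 one. Laboratories also differ in what they find, so measure both quantities locally:

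1. Stain an unsorted aliquot of the digest for CD4, CD25, CD26 and CD127, with a fixable viability dye.
2. Fix and permeabilise it, then stain FOXP3 and Helios.
3. Count all double-positive cells among the live CD4+ T cells. This gives A + C.
4. Set a single CD25-high threshold, so that only the second marker varies.
5. Draw the CD26-low and CD127-low gates separately, and count A and B in each.
6. Calculate both ratios for each gate, and use them together to confirm or revise your choice.

The starting assignment follows: send CD25-high CD26-low cells to the Treg tube, whatever their CD127, and CD25-low/intermediate cells to the conventional tube.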